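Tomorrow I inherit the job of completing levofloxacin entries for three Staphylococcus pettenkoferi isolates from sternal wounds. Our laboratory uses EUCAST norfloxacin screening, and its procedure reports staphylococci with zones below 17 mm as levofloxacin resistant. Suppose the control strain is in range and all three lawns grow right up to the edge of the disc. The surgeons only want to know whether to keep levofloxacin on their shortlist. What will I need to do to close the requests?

The routine is to let norfloxacin stand in for levofloxacin, and its weakness in S. pettenkoferi is false reassurance. Resistant isolates can clear the 17 mm cutoff, so a passing isolate needs a measured levofloxacin minimum inhibitory concentration before anyone offers the drug.

Does that touch my three? Growth up to the disc means there is no inhibition zone, which I record as 6 mm, the width of the disc. All three fail the screen outright. The problem I am remembering concerns resistance hidden behind a pass, and I have no passes to interpret.

It makes no difference whether those misses come from the species' unusually large zones or from norfloxacin overlooking certain mutations. Both would make a resistant isolate look sensitive, and neither would make a sensitive one grow against the disc. With the control in range, I can read these plates in the ordinary way.

I will enter all three as levofloxacin resistant under our existing procedure, close the requests and tell the surgeons to drop the drug from their shortlist.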